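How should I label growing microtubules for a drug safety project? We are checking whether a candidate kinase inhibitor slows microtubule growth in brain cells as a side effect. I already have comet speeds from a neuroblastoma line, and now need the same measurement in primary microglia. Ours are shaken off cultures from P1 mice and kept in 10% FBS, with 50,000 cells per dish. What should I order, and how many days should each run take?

Your cells are neonatal mouse microglia in serum, and that matters. General advice on microglia points to mRNA, or an evolved capsid and nearly a week's incubation. Cultures like yours accept off-the-shelf AAV-DJ and are ready in two days, so that expense and delay should be unnecessary.

Buy a single-stranded CBh vector encoding an eGFP-fused plus-tip peptide. Use collagen IV-coated glass and DMEM with your serum plus 10 ng/mL CSF-1, and finish within four days of plating. The volume to add is cell count times 5 × 10^4 genomes, divided by titer, which is 2.5 µL per dish at 10^12 genomes/mL. Film drug and vehicle dishes 48 hours later. Dim, uniform labeling is what you want.

This is one group's approach and hasn't worked equally well for everyone. Test each lot across threefold lower and higher doses, count positive cells, and take the lowest giving trackable comets over five minutes.

The vector shouldn't raise Nos2, Ptgs2 or Il1b, but check against untreated and LPS controls, and confirm that transduced cells still react to LPS. Subtler effects remain possible, so transduce both arms identically.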